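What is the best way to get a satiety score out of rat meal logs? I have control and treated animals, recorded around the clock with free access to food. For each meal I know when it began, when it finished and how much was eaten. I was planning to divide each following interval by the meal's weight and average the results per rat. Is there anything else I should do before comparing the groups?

I would replace that score with a regression on estimated gut contents. Suppose a rat eats 0.5 g with 3.5 g still inside, and another eats 4 g from empty. They are equally full, yet if they wait equally long, your score differs eightfold. Division also treats the entire wait as proportional to food, although some of it is baseline. Keeping only first meals would waste most of your data.

Here is what to do instead.

First, pick an emptying constant for both groups. If you know that x₀ grams take time T to clear, use k = 2√x₀/T. Otherwise, try a range and keep whichever best predicts control intervals left out of the fit.

Second, sort each rat's meals by time, and call the gut empty after a long pause. For every later meal, calculate:

`leftover = max(0, sqrt(previous_fullness) - k*gap/2)^2`

`fullness = leftover + grams`

The gap runs from the previous meal's end to this one's start. This carrying forward is the part that matters most, so never reset it when the lights change.

Third, put each fullness beside the interval that follows it. Drop any interval cut short by the end of recording, and split the table into light and dark.

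Fourth, fit `interval ~ fullness * group + (1 | rat)` to each table, with random slopes if the data support them. Read the intercept as baseline wait and the slope as added wait per gram. Compare the slopes, and the groups' predictions at the same fullness.

Finally, overlay a moving average to check linearity, and redo everything at 0.5k and 1.5k. The points will be noisy, and the line usually flatter at night.

Most of the evidence is from rats on a single chow, so check that this predicts your intervals better than the ratio does. It also cannot tell slower emptying from greater sensitivity unless you measure emptying separately.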